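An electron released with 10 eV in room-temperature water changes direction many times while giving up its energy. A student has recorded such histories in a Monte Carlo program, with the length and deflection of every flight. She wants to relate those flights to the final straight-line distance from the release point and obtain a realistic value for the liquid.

Each collision preserves an average fraction g = ⟨cos θ⟩ of the previous direction. Summing these correlations over a long path L gives ⟨r²⟩ ≈ 2Lλ_el/(1 − g), so flight lengths and angles must come as a pair.

Take both from liquid-water data, sampling exponential flights with mean λ_el and angles weighted by (dσ/dΩ)sin θ. Isotropic ice values make λ_el/(1 − g) too large, inflating distances particularly below 20 eV, and no constant corrects every energy. Evidence is not unanimous, so check photoinjection distances below 2.5 eV and radiolysis separations (7–8 nm root-mean-square at 8–14 eV).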